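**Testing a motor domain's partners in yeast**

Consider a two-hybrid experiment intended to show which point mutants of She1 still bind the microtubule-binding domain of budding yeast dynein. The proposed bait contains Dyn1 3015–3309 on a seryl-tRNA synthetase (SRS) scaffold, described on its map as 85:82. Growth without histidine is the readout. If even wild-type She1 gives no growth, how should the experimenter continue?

The bait should be rebuilt, because this fusion misses She1 in two-hybrid assays although the purified proteins visibly interact by microscopy. Dynein binding depends on stalk register, the alignment of its two helices. Dyn1 3019–3309 has the 85:82 register associated with strong binding. Four additional residues make 3015–3309 the weak 89:82 form, regardless of the map.

The appropriate bait is a graft. Residues 3097–3220 are joined directly between 23 residues of SRS's outgoing helix and 29 of its return helix, with the globular body retained. Relative to 3015–3309, this protein has about ninefold higher microtubule affinity and recruits more She1 at equal occupancy. It also detects She1 by two-hybrid. Since it can activate the histidine reporter unaided, 5 mM 3-aminotriazole is a workable way to limit background.

Follow-up work on purified protein that requires the native stalk calls for 3019–3309, cross-linked through K3077C/A3250C and kept free of reducing agents. The mutant panel itself should be scored against the graft, beside wild-type and empty-prey controls.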